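Anyone delivering DNA with lipids might assume that gentle medium keeps the cells safe. In sensitive lines, delivery still triggers enzymes that dismantle the cell, leaving few to express the gene. Blocking those enzymes beforehand rescues many. Poor performance can thus reflect harm done during preparation.

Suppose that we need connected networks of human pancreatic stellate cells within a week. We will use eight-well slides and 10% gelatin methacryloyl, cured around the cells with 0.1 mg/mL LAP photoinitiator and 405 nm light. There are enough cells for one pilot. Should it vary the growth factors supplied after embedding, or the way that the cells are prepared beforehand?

Curing, like lipid delivery, exposes cells to foreign chemistry at the outset, and early damage limits everything afterwards. Sparse networks, like sparse expression, could reflect death while seeming to call for stronger stimulation.

Vary the preparation. LAP with light can kill these cells at nominally gentle doses, probably through radicals, so round cells may be dying rather than dormant. Compare untreated cells with cells given 5 mM N-acetylcysteine for two hours at 37 °C before harvest. Whereas the enzyme blocker stays throughout DNA delivery, this antioxidant could hinder gelation, so remove it with three PBS washes. On day 7, live/dead staining should show improved, though incomplete, survival and branching networks in the pretreated gels.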